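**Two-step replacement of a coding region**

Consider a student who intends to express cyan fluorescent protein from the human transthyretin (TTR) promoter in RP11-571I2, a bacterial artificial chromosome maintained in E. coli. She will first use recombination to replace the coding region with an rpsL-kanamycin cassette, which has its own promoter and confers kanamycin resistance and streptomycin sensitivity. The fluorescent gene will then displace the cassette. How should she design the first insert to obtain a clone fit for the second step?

She should point the cassette against TTR. Although the direction of a temporary marker looks immaterial, at this locus in RP11-571I2 the opposing design produces stable clones and the same-direction design fails, for reasons still unexplained.

Her primers must join the upstream homology arm to the cassette's kanamycin end and the downstream arm to its promoter end. She confirms both junctions by PCR, retransforms into a streptomycin-resistant host, and regrows the cells. A clone with the correct pulsed-field restriction pattern and streptomycin sensitivity then receives the fluorescent gene, facing the same way as TTR.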